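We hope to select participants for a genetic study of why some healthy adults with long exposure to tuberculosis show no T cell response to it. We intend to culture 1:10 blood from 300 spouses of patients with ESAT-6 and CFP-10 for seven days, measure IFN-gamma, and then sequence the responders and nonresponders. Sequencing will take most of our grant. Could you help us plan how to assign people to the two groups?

The usual approach is to stimulate with overlapping peptide pools and call anyone below the cutoff a nonresponder. Its flaw is that these pools, although effective in overnight ELISpot, give little or no IFN-gamma in most exposed adults when diluted blood is cultured for a week. Recombinant proteins yield two to three times as many responders. Half or more of the people who would respond to protein could thus land in your nonresponder group, weakening the genetic comparison before sequencing begins.

1. Base the grouping on recombinant ESAT-6 and CFP-10, each at 5 µg/mL, in 1 mL cultures. Responses should typically reach hundreds or thousands of pg/mL.
2. Guard against the opposite mistake. The reason for the gap is unsettled: peptides may be degraded early, or endotoxin may add to the protein signal. Give every participant a well containing an irrelevant protein, manufactured the same way and with a similar endotoxin level.
3. Establish the cutoff in people with no TB exposure, before looking at the spouses' values.
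4. Rehearse the assay first, as the gap isn't seen equally in all labs. Test proteins, pools and the irrelevant protein in seven-day blood from a few known responders and unexposed people, and show that the pools stimulate overnight.
5. If unexposed people or irrelevant-protein wells come up positive, investigate contamination or cross-reactivity, and fix it before assigning anyone.
6. If you can obtain only peptides, classify everyone by overnight ELISpot on isolated mononuclear cells, using 3 µg/mL per peptide.
7. Use one format for the whole cohort and for both antigens. Don't compare responses across formats or accept a negative week-long peptide culture alone as evidence of nonrecognition.

Unless the rehearsal shows that your pools work at day 7, choose whom to sequence from the controlled protein cultures.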